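What happens when cells stop showing the label used to identify them? Microglia, the brain's immune cells, are usually collected by their surface CD11b. After developmental loss of the actin regulator Arp2/3, a subset has little CD11b, for unproven reasons. A standard sort can then throw away the most changed cells.

Neutrophils offer a milder example. Even gentle purification makes them release some of the enzyme that certain analysers use to recognise them. The instrument then reports too few, although they are still in the tube. In each case, a missing label gets mistaken for a missing object.

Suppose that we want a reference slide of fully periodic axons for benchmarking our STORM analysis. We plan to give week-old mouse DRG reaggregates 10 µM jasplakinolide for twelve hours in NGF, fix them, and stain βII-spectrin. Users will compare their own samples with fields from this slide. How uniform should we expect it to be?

Spectrin is the identifying label on this slide, so a stretch lacking it would pass for empty glass, and users would think the standard flawless.

Expect it to be patchy. This dose preserves periodicity in most regions but depletes spectrin from some stretches, by an unknown mechanism. Twelve-hour NGF withdrawal does the converse, leaving coverage normal and order poor. Neither property vouches for the other, so qualify the slide as follows.

1. Prepare a vehicle slide alongside it, and co-stain both for βIII-tubulin.
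2. Select distal axons by tubulin alone, as proximal ones appear poorly periodic even when healthy.
3. Record the fraction of tubulin length carrying spectrin, and measure periodicity separately.
4. Use the vehicle slide to define normal coverage.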